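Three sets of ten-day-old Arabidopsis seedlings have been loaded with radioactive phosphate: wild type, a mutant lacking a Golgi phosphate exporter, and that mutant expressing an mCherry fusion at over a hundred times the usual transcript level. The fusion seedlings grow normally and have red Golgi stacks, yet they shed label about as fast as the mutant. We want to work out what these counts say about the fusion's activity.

The medium collects label from every exit, so efflux = background + secretion + direct release through the exporter.

Deletion apparently strands phosphate in the lumen, increasing secretion. Overexpressing active protein reverses that, but probably adds direct release through a barely visible plasma membrane pool. The totals can match, so these counts cannot establish inactivity.

To isolate complementation, minimize the last term. Assay at least two native-promoter lines with near-normal transcript levels beside both controls. Wild-type efflux means the fusion works. Test the inferred gain of function separately by overexpressing in wild type against an empty vector.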